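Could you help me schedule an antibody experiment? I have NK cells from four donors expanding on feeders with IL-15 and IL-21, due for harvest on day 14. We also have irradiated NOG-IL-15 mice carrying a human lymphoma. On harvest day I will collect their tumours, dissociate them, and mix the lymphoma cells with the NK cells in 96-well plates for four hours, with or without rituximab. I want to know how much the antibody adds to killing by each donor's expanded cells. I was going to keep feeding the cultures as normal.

Your NK cells meet their targets in a plate, and the mice only supply tumour. Freshly expanded cells can cause acute, donor-dependent weight loss when injected into irradiated IL-15 mice, which is the reason to withdraw cytokines for 2–4 days before a transfer. Reports on that remedy are mixed, so pilot it if you ever move to injections. No animal receives NK cells here, so keep feeding as planned.

1. Give all donors their last feed at the same time, then wash and count viable cells on day 14.
2. Check NK purity and CD16, which mediates antibody-dependent killing.
3. Pool and label the lymphoma cells, confirming viability and CD20 expression.
4. Plate several effector-to-target ratios in triplicate with rituximab or an isotype control. Include targets alone and targets with antibody alone.
5. After four hours, measure target death by flow cytometry. Calculate percentage specific killing as 100 × (sample − spontaneous)/(100 − spontaneous), using percentages of dead targets.
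6. Subtract isotype killing from rituximab killing for each donor at ratios below saturation.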